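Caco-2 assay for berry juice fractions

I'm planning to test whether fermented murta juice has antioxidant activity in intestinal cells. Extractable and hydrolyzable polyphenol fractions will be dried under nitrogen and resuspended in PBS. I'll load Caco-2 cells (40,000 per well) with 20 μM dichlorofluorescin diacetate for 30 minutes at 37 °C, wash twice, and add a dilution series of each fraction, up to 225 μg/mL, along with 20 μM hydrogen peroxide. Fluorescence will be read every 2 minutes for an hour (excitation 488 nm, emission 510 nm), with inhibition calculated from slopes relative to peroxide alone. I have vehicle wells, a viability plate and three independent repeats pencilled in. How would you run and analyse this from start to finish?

Your signal depends on the extract dissolving, the probe being deacetylated and oxidised, and the emitted light reaching the detector. At the first step, less soluble phenolics can stay on the tube after drying. Losing half would double the apparent effective concentration, which is plausible for some fractions, so measure phenolics in the clarified PBS solution.

Next, some deacetylated probe leaks out, and the extract meets peroxide outside the cells. Part of the inhibition may therefore arise in the buffer. Washing and reading promptly limits this, but simultaneous addition cannot establish where the extract acts.

Finally, the extract could absorb light or quench the fluorescent product. To mimic strong inhibition, it would need to remove a similarly large share of the light. Most phenolics absorb mainly in the ultraviolet, anthocyanins lose much of their colour near neutral pH, and the optical path is short. I expect a small effect at most, which you can check by adding the top dose to preformed dichlorofluorescein.

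I would run it essentially as planned. Grow even monolayers in black, clear-bottom plates, load in the dark, wash twice and add treatments in warm, serum-free, phenol-red-free buffer, confirming neutral pH at the top dose. Include unloaded cells, vehicle, peroxide alone, extract alone and a quercetin control, and match the viability exposure. Confirm first that 20 μM peroxide clearly raises the slope, as it is a mild challenge. Read from below at 37 °C, with bandwidths narrow enough to separate 488 from 510 nm. Fit blank-corrected slopes over a common linear interval and calculate inhibition as 100 × (1 − treated slope/peroxide slope), showing the vehicle baseline alongside. Fit each repeat against dissolved concentration, reporting an IC50 only if inhibition crosses 50%. Expect dose-dependent inhibition, which supports antioxidant activity in this cell assay. To claim intracellular action, add an arm with extract preincubated and washed off before peroxide.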